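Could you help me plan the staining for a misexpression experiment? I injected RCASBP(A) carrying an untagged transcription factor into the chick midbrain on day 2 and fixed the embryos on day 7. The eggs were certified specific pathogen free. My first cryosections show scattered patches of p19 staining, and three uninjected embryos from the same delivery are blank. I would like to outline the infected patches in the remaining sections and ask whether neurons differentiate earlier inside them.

Draw those outlines from envelope staining. Even certified embryos commonly make Gag (p19 and p27) from endogenous proviruses, in patches resembling infected clones. Flockmates differ, so your three blanks cannot vouch for an injected embryo.

The endogenous loci are subgroup E, while your vector is A. Apply chicken antiserum against subgroup A envelope overnight at 4°C, starting at 1:5000, then fluorescent anti-chicken IgY. Support for this antiserum is thin, so confirm that infected tissue stains while uninjected Gag-positive tissue and secondary-only controls do not. Alternatively, hybridize with a probe against the A-specific regions of gp85.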